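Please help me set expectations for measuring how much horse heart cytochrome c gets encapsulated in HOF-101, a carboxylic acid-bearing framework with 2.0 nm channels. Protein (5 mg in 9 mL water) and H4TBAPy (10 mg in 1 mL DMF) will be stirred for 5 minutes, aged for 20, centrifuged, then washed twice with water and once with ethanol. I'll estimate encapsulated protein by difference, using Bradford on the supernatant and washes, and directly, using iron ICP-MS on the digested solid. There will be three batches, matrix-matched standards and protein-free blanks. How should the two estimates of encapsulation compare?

Cytochrome c is positively charged and about 3 nm across, so it cannot enter finished 2.0 nm channels, but it can be trapped as crystals grow or stick to their carboxylate-bearing exterior. Both assays count either kind, so surface binding will not make them disagree.

Could it inflate both badly? Assuming crystals a few hundred nanometres thick, 10 mg offers roughly 0.1 to 0.3 m² of outer surface. A full monolayer at about 2 mg/m² would hold roughly 0.2 to 0.6 mg. That would matter if uptake were very low, but it is a minor share if several of your 5 mg are captured, as is plausible when the framework assembles around the protein.

Expect the two estimates to agree within experimental error, roughly 10 to 15%. Convert iron using one atom per 12.4 kDa protein, or about 4.5 µg per milligram, and compare totals per batch. Bradford by difference may run slightly higher, because protein lost on tubes or missed in dilute washes is counted as loaded.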